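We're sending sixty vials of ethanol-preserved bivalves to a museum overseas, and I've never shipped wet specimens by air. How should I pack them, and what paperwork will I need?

Ship them under IATA Special Provision A180, which exempts preserved specimens from full dangerous goods rules. Confirm first that your courier accepts it and whether the packer needs training.

1. Use leakproof vials with at most 30 ml of ethanol each and 1 litre per box. About 10 ml each keeps sixty well within that.
2. Heat-seal them in a plastic bag, then inside a second containing absorbent, and cushion in a strong box.
3. Write "Scientific research specimens, not restricted, Special Provision A180 applies" on the box and air waybill.
4. Include a species list, loan or transfer agreement, customs invoice with nominal value, and any collecting, export, import, Nagoya or CITES documents required.

Have the museum approve the paperwork beforehand, and send early in the week.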